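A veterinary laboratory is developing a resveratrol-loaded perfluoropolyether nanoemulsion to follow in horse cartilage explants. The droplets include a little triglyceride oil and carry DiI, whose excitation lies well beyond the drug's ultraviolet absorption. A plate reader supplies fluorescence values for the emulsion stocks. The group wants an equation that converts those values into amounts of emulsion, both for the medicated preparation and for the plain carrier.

An emulsion's fluorescence is the product of how many droplets are present and how brightly each one shines. In the linear range, F = B + kcq, where B is the blank, k the instrument response, c the droplet concentration and q the brightness per droplet.

One conversion serves both preparations only if q is the same. Distant spectra cannot guarantee this, because drug and dye can share the oil layer at roughly ten times their nominal concentrations. Curcumin, for example, dims DiD while largely sparing the closely related DiR. The evidence is limited and the mechanism unknown, so resveratrol with DiI needs its own test.

Make emulsions differing only in drug. At equal dilution and gain, k and c cancel:

R = (F_loaded − B)/(F_plain − B) = q_loaded/q_plain.

Adding water lowers c but leaves droplets largely intact, so even a dimmed preparation can give a straight line.

Resuspend, then read triplicates at 549/565 nm in twofold steps from neat to 1:16. If R equals 1 within independent batch variation, share one calibration. Otherwise, change dye or fit each preparation's own slope and use c = (F − B)/slope.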